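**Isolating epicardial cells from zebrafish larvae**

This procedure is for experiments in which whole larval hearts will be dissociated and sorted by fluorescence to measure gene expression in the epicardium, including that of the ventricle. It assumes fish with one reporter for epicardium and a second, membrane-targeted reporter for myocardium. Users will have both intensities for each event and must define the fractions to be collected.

Double positives are customarily rejected as doublets, but this can discard ventricular epicardium, some of which shows weak myocardial signal. The remainder then probably over-represents the outflow tract. The overlap is known from limited observation of tcf21:NLS-EGFP with myl7:mCherry-CAAX at 96 hours, so check each line and age.

1. Examine intact hearts confocally at the sorting stage, locating any epicardial cells with both labels. This matters most, because dissociation erases position.
2. Run non-fluorescent and single-colour hearts, so that weak signal can be told from background.
3. Review the myocardial channel for all live, epicardial-positive singlets, so that none is dropped unseen.
4. Collect myocardial-only cells as cardiomyocytes, because you need a reference.
5. Plan to compare the fractions for postnb, wt1a, aldh1a2, ttn.2 and myh7, because double positives could bring muscle RNA. Only gross contamination will show.
6. Let the images decide the gate. When epicardium lacks the second label and double-positive singlets are scarce, exclude them. When ventricular epicardium has it, keep them and run the marker comparison.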